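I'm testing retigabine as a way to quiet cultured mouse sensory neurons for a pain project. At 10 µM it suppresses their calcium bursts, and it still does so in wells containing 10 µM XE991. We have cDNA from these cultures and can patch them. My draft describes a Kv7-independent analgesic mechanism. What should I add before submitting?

Establish how much Kv7 current survives your XE991 before making that claim. Channels containing Kv7.5 keep roughly half at 10 µM, and retigabine can boost that beyond control levels, whereas sensitive Kv7.4 hardly rebounds.

Identify your dominant subunits by quantitative PCR. Then clamp neurons through vehicle, XE991 and both drugs. If the combination brings current back to its vehicle level, Kv7 could explain the silencing. Labs disagree on such rescue, so test it in your neurons. Keep your claim only if suppression survives a block you have shown to be nearly complete.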